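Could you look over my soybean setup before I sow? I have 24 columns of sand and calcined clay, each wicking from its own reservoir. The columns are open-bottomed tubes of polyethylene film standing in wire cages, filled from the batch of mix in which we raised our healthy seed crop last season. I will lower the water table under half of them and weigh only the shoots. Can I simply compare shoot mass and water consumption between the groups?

Yes, go ahead. Stunted, shallow-rooted controls are a concern when wick-watered soybean grows in sand and clay directly against PVC. Your mix sits in polyethylene film, so there is no bare pipe to cover, and your clay has already supported healthy plants to maturity.

Randomize the treatments, lower the water table after establishment, and compare shoot dry mass as planned. For consumption, multiply each reservoir's drop in level by its cross-sectional area, leaving out about four days after the change. Your containers need no modification.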